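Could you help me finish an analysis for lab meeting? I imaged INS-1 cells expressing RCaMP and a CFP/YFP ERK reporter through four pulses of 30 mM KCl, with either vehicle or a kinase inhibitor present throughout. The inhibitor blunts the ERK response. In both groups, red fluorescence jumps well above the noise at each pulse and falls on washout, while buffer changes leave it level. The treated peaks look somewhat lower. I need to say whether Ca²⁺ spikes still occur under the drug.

You can answer that from the recordings you have. RCaMP becomes misleading when a drug pushes spikes below its detection limit, so that a flat trace gets read as an absence of spikes. That situation calls for a high-affinity indicator in parallel cells. Your treated cells give a clear red response to every pulse, so a second indicator is unnecessary.

1. Subtract background from each cell's red intensity and divide by its mean before the first pulse.
2. Align the traces to the KCl additions.
3. Count rises that coincide with a pulse, reverse on washout, and exceed the changes during buffer-only exchanges. Use the same rule for both groups.
4. Summarize the fraction of pulses answered in each dish, and show the red traces beside the ERK ratios.

Report that KCl-evoked spikes persist under the inhibitor, measured in the same cells as ERK activity. Describe the lower fluorescence peaks separately, since persisting spikes need not be unchanged, and avoid converting that difference into Ca²⁺ concentrations without calibration.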